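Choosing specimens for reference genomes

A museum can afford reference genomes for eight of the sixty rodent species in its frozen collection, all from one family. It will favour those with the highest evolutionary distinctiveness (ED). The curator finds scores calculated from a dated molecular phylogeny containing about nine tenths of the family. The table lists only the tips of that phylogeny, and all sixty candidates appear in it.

A species' ED is Σ(L/n), summed over the branches between the root and its tip, where L is a branch's length and n is the number of species descending from it. A species outside the tree has no such path, so compilers sometimes supply a substitute based on its relatives. Depending on the rule, substitutes may be much too large or too small, and ranking them alongside calculated values can misallocate places.

The museum's table has no substitutes, since it lists only tips, and no candidate lacks a score. The curator should therefore extract the sixty published values, put them in descending order and take the first eight.

The absent tenth of the family is no reason to discount the whole table. Leaving out relatives does raise ED, because fewer species share each branch, but in a well-sampled tree the overall shift can be slight. Evidence on this is limited and varies among groups, and it can be checked against a fuller tree when one appears. The selection can proceed on the existing scores.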